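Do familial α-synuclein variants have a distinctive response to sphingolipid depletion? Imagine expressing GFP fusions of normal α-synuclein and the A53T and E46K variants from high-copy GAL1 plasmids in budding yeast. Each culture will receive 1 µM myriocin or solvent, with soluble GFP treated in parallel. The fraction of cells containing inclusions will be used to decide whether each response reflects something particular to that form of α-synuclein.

Start with the measured response of each protein:

Δ = fraction of cells with inclusions under myriocin − fraction under solvent.

Each fusion is at once a GFP, a membrane-associated protein and a form of α-synuclein. A large Δ could in principle come from any of these properties.

Soluble GFP tests only the first. It stays diffuse, so its Δ is near zero, and comparison with it leaves the other two entangled.

Membrane attachment cannot be assumed harmless. Under these conditions, a short plasma membrane anchor is enough to put GFP into inclusions in most cells. A large Δ can therefore arise without any synuclein.

It follows that the experiment needs a protein with the first two properties but not the third. Add the Ste18 or Ras2 tail to GFP's C terminus, and express it alongside soluble GFP and all three fusions at similar abundance. Image treated and untreated cultures after 6 hours in galactose, then calculate each Δ.

A variant that responds while anchored GFP remains undisturbed at the membrane has a stronger claim to specificity. If its Δ resembles that of anchored GFP, report the response without calling it specific to α-synuclein.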